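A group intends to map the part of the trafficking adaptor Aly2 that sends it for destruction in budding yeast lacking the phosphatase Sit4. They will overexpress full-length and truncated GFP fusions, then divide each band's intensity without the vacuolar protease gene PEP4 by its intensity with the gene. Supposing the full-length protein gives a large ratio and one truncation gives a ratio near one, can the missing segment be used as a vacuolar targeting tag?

Begin with what sets a band's intensity. A protein made at rate s, and removed with first-order constants v for the vacuole and k for everything else, including dilution by growth, settles at

A = s / (v + k).

Let primes mark values without PEP4, and assume that the deletion abolishes vacuolar breakdown. In this simple model, the measured ratio is

R = (s′ / s) × (v + k) / k′.

This reduces to 1 + v/k if synthesis and other losses stay constant. But R can also be large when v is zero, provided s rises or k falls. The ratio therefore cannot identify a compartment.

The distinction matters here. In Sit4-deficient budding yeast, deleting PEP4 strongly raises overexpressed Aly2-GFP, but the recovered protein is cytoplasmic, and vacuoles accumulate no GFP with or without the protease. An indirect effect is the likely explanation, although some unseen vacuolar turnover remains possible.

Evidence for v must come from its own consequences.

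1. Protein destroyed in the vacuole must enter it. Stain vacuoles with 15 μM CMAC dye and image individual wild-type and Sit4-deficient cells, each with and without PEP4. This step matters most.

2. GFP resists vacuolar proteases, so digestion should leave free GFP near 27 kDa. For any construct giving vacuolar fluorescence, blot beside a tagged, endocytosed transporter as a positive control. Calculate free GFP / (free GFP + full-length fusion). If vacuolar breakdown explains the loss, this rises without Sit4 and falls when PEP4 is also deleted.

3. Cytoplasmic recovery directs attention to s and k. Measure mRNA, and follow decay after stopping translation with 0.1 mg/mL cycloheximide, before claiming stabilization.

4. A depleted construct with neither rescue nor vacuolar signal calls for testing other routes, such as the proteasome.

The group should describe such a segment as needed for the abundance response to PEP4 deletion, and should not adopt it as a targeting tag on these ratios.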